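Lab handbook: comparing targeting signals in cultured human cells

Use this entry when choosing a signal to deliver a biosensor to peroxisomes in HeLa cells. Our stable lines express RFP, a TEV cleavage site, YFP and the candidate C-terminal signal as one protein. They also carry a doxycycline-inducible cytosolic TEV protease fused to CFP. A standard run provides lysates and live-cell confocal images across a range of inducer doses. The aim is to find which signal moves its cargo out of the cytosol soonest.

RFP remains in the compartment where it was cut free, so its location shows whether import or cleavage came first. Band size cannot reliably show this. Peroxisomes admit folded complexes, and protease probably enters bound to the reporter and cuts it inside, masking differences on a blot. That route is inferred, so check any blot ranking against images.

1. Confirm punctate RFP without protease and diffuse RFP without a signal, to establish that import is complete and specific.
2. Choose one CFP level that leaves measurable RFP in both compartments, so every signal faces the same competition.
3. Use fixed settings and avoid saturation, because clipped pixels understate import.
4. Mask peroxisomes on YFP, since it retains the signal after cutting.
5. Divide background-subtracted mean peroxisomal RFP by the cytosolic mean to obtain B, which approximates a concentration ratio.
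6. Estimate v as mean peroxisome volume times number per unit cell volume, because yeast values may not apply.
7. Rank by f = Bv/(Bv + 1 − v), which turns concentration into an approximate imported share. Higher values mean faster delivery.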